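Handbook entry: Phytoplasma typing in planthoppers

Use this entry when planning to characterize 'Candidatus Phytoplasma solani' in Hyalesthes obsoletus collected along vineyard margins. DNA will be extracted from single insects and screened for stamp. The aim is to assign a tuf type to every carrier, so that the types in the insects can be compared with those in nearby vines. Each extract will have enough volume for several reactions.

1. Stock both primer systems below. In Pannonian Plain sugar beet taproots, the standard assay is weak or blank for almost half of infected samples. Its failure rate in insects may differ, so do not presume it reliable.
2. Run Tuf1f/Tuf1r, then fTufAy/rTufAy, with positive and no-template controls. Keep clear bands, which are fit for typing.
3. Compare the results with the stamp list. This checks whether carriers are being missed, as a blank tuf lane does not cancel a stamp positive.
4. Rerun all faint or missing carriers with fusAF1/tufBR1, then fusAF2/tufBR1. This retrieves about nine in ten sugar beet failures and is the first thing to try in planthoppers. Count your recoveries to learn how well it transfers, but do not record them as primer mismatches, since the cause is unsettled.
5. Set up separate HpaII and TaiI digests, and run them on 8% polyacrylamide with tuf-a, tuf-b and tuf-d references. The patterns separate these three types.
6. Enter carriers that fail both systems as partial genotypes, and use all the typed insects for the comparison with vines.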